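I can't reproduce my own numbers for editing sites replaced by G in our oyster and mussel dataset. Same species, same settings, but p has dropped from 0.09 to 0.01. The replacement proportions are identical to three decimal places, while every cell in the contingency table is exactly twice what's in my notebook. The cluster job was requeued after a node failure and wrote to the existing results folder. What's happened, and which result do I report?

The requeued job almost certainly appended a second copy of its output, or left two sets of files that your merge step combined. Counting every site twice preserves the proportions but doubles a Pearson chi-squared statistic, so p falls without any new evidence. A drop from 0.09 to somewhere around 0.01 to 0.02 is what you'd expect. Report the original result, p = 0.09, once you've confirmed it as follows.

1. Copy the results folder before changing anything, then compare total rows with unique sites, identified by species or species pair, contig, position and strand. Each should appear exactly twice. A repeated header halfway down a file is another giveaway.
2. If individual files are clean, check whether the merge wildcard picks up both attempts, or an earlier merged file alongside its component files. Timestamps on either side of the node failure should show this.
3. Rerun into an empty folder, regenerating the intermediate files. This is safer than deduplicating by hand, because the failure may also have left truncated output. You should recover your notebook counts exactly.
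4. If the clean run still doubles, count rows after each stage. Look for repeated entries in the sample list or a join that matches each site twice.

To prevent a repeat, have each attempt write to its own temporary directory and move the output into place only on success. Add a check that stops the analysis if site identifiers aren't unique. Inspect anything else that job produced too, since doubled read counts could push poorly covered sites through your filters.

In the write-up, give the counts and the odds ratio with its 95% confidence interval alongside the p-value. The result doesn't establish a difference in replacement by G, but the interval will show how large an effect remains plausible.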